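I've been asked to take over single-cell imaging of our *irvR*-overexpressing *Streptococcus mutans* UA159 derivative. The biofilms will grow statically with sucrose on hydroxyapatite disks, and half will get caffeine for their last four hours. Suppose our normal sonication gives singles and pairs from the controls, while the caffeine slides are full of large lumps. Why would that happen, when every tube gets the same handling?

I wouldn't start by blaming the sonicator. Four hours of caffeine can make these biofilms resist sonication, as can xylitol, so settings that suit my controls can leave treated cells stuck together.

Part of the reason is settled. The bacteria mount a regulated response that requires *irvA* and an IrvR regulator that can be cleaved. What physically holds them together is less certain. Probably extra GbpC, a surface lectin, fastens them to glucans already in the matrix, but the pathway might add new matrix instead. Lumps on a slide can't tell me which.

Longer sonication is my first thing to try. With a 5 mm disk in 750 µl of phosphate-buffered saline, I could work up toward 12 cycles of 10 seconds on and 10 seconds off, at 100% amplitude in an ice-cold cup horn. That recipe's effects on recovery, viability and fluorescence aren't established, so at each step I'll image and plate both groups and inspect the disks for residue.

I'll give everything the shortest routine that disperses the caffeine group without lowering viability. If there isn't one, I'll image intact biofilms.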